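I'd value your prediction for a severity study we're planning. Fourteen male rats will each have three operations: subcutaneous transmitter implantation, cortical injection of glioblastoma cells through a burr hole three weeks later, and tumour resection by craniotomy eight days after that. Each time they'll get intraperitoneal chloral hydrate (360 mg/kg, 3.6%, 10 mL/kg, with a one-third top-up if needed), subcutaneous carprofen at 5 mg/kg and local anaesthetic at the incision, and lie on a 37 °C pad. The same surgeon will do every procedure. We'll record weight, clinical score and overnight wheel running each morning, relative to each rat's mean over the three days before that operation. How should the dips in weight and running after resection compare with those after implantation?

The comparison depends on what differs between the operations, since the surgeon, anaesthetic, analgesia and warming are shared. Implantation creates a subcutaneous pocket and leaves a device that can pull on the wound during running. Resection reopens a recent scalp wound, removes bone and injures cortex, with some bleeding and swelling. Both should suppress feeding and running, with resection probably having the greater general effect.

One concern is that intraperitoneal chloral hydrate can cause peritonitis or ileus, so injury accumulating over three doses could be mistaken for the burden of resection. That irritation depends strongly on concentration, however, and 3.6% is a dilute preparation given at a conventional dose. A top-up brings the total to 480 mg/kg without increasing the concentration, and the operations are 21 and eight days apart. To distort the comparison, abdominal injury would have to cost several percent of body weight in a good share of the rats. Brief gut slowing after each operation is much likelier. Distension, scant faeces or continuing weight loss would be reasons to revisit that judgement.

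The baselines also differ. The resection baseline falls about five to seven days after cell injection, when incomplete recovery or tumour growth could already be reducing running. Recovery from a burr hole usually takes only a few days, though, and a small, resectable tumour is unlikely to cause much illness by then. The raw baseline values will show whether any important drift occurred.

Both operations should therefore produce temporary dips, with those after resection probably similar to or somewhat deeper than those after implantation. Rough expectations are a few percent of body weight and a much larger proportional fall in running, perhaps around half, greatest over the first one or two nights and largely resolving within a week. Repeated chloral hydrate at this concentration is unlikely to determine the ranking.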